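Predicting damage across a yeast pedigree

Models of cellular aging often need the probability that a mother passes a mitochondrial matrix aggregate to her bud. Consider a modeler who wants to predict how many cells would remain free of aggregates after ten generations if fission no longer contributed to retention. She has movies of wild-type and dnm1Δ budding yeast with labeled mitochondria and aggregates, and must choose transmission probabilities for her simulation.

The usual choice is the fraction of dnm1Δ buds receiving an aggregate, but that value mixes loss of fission with the formation of mitochondrial nets. Nets concentrate aggregates and can push transmission below the wild-type level. Carried through ten generations, this could predict that losing fission cleanses the lineage. Rescaling by mitochondrial volume does not help, because the cargo is unevenly distributed.

Estimate the parameter in dnm1Δ fzo1Δ, which retains tubules. Obtain a second estimate from dnm1Δ mgm1Δ, where a presumably discontinuous matrix should suppress the remaining clustering. In both constructions, DNM1 must be deleted first to preserve mitochondrial DNA.

After a 90-minute induction, track cells for 90 minutes or longer. For 150–300 cells per strain, divide the number of buds receiving any aggregate by the number scored. Group these probabilities by starting aggregate count, and supply clustering rates to the model as well.

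Label the prediction as loss of both fission and fusion. Run the mgm1Δ double mutant as a separate scenario, because Mgm1 also shapes cristae.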